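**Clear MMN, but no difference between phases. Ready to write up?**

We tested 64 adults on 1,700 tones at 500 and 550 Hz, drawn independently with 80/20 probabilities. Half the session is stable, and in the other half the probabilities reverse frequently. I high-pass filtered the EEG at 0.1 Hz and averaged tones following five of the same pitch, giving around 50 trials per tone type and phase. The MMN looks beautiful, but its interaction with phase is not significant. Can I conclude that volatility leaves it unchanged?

**Best answer**

A phase difference in the MMN is smaller than the MMN itself and has about twice the measurement error. Fifty trials per cell can therefore produce a beautiful waveform and still miss a real interaction.

Each participant's interaction has standard error σ√(1/n₁ + 1/n₂ + 1/n₃ + 1/n₄). Your gentle filter leaves drift in the single-trial noise σ, and demanding five repeats keeps all four counts low. Require only two before concluding anything.

1. In both phases, label every pitch change after at least two identical tones as a deviant.
2. Use the third tone of each run as the standard, which gives the same minimum history and comparable counts.
3. Count the trials in your stimulus files. With N tones, probabilities p and q, and minimum run k, expect N(pᵏq + qᵏp) deviants. Your 850 tones per phase should give about 136 at k = 2, against 56 at k = 5. That removes roughly a third of the measurement error.
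4. Fix your analysis before rerunning it, including central electrodes and latencies around or just before 200 ms. Since you have seen one result, report both and disclose the change. Next time, prespecify two as primary and five as a sensitivity analysis.
5. Compare effect sizes and confidence intervals. A similar but less precise estimate under five suggests low power.
6. Match preceding run lengths across phases to see whether local repetition explains any difference.

Stronger drift correction can also help, but aggressive high-pass filtering can distort components and move effects. If you stay at 0.1 Hz, keep more trials.

The evidence for this choice is narrow, coming from one paradigm in young men, and it does not show that two is optimal. Step 5 shows how the choice plays out in your sample.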